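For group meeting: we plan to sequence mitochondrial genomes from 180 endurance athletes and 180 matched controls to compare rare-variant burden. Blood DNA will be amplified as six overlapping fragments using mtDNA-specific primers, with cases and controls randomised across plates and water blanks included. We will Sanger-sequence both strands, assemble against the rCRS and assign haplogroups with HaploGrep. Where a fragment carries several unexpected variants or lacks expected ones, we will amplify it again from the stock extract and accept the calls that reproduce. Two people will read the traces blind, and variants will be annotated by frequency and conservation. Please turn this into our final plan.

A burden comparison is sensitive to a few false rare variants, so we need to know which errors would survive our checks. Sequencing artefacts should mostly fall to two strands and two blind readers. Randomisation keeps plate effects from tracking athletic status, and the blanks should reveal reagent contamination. Mix-ups need more thought, because each genome is assembled from six separate reactions. Would we see anything different if five fragments came from the wrong person instead of one? Either way, we'd see one fragment with unexpected variants and missing markers, since HaploGrep would tend to follow the majority. A single wrong fragment is likelier, but picking up the wrong extract for one session could produce the reverse. Our repeat would then confirm the only correct piece and let five wrong ones into the burden analysis.

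The confirmation step must be able to separate those explanations, and there should be enough blood DNA to do it directly. Whenever a fragment conflicts with the rest, we'll re-amplify and sequence all six from the original stock, then classify each independently. We'll use the fresh assembly if its fragments fit one lineage and agree in their overlaps. If they still conflict, we'll withhold it and investigate contamination or nuclear copies. The rest of the plan stands.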